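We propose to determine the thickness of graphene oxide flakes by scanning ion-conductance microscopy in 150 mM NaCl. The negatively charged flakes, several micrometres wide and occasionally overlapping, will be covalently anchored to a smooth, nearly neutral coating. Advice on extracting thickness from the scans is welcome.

Flakes shifting during scanning would be the obvious fear, but anchoring answers it. More important, object and background differ in a second property that the probe senses, and any such contribution gets counted as the effect sought. Disease genes likewise look unusual beside random genes partly because of their functions, until controls are matched.

Here that property is charge. With lipids on mica, pipette standoff peaks near neutrality and falls for both signs. I therefore suspect your flakes would look too thin on average, although this material needs its own check.

Do not rely on averaging opposite biases to fix it. Scan at +100 and −100 mV and subtract, which should reveal charge contrast. Measure thickness where one flake lies flat on another, provided that step vanishes in the difference image, and confirm it by atomic force microscopy at about 100 pN.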